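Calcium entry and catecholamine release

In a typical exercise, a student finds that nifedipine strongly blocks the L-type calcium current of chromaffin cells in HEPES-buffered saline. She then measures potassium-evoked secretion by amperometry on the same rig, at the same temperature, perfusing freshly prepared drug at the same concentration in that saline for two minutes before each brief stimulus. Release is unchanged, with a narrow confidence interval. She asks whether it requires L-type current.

A dose established in saline can mislead when it is transferred to culture medium, where a blocker may lose much of its effect within minutes, even without serum. Block must then be measured again using incubated medium. Here, however, secretion was measured with fresh drug in the saline in which strong block was demonstrated, so the existing calibration applies. The student should compare treated and vehicle cells as usual and report the difference with its confidence interval. Her result argues against a requirement for L-type current under this stimulus.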